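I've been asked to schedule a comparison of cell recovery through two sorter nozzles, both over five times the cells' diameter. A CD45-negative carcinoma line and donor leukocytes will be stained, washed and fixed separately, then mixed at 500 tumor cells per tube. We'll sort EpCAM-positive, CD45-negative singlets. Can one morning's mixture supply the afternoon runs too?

Clogging shouldn't trouble us with nozzles that wide. What catches my eye is a signal being taken to mean just one thing, which fails whenever something else can produce it. The biosensor Nb37 overstates Gs signaling in that way, because it also responds to Gq/11 proteins.

In patients, some tumor cells carry CD45 and fall outside this gate, which is why recovery calls for a lineage cocktail and verification of doubtful events. Leukocyte vesicles are a possible source and can deliver it within hours, so might my afternoon tubes lose cells?

That would require tumor cells to acquire CD45 that the stain then reveals. Mine start negative, and will be stained and fixed before they ever meet a leukocyte, so they can't actively take anything up. I'll keep the ordinary gate, make one mixture, and run equal numbers of tubes through each nozzle that day.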